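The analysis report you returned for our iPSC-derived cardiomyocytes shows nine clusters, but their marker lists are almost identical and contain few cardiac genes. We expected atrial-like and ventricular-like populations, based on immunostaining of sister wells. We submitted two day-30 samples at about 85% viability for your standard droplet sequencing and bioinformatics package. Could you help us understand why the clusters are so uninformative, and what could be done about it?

The likeliest explanation is that one broadly similar population was split too finely, or by sequencing depth and cell stress. Cardiac genes shared by every cluster would not appear as markers, so their absence need not mean failed differentiation.

We would first plot TNNT2, ACTN2, UMI counts, mitochondrial fraction and sample identity across clusters. If cardiac expression is strong, we would correct ambient RNA, recluster cardiomyocytes at lower resolution (0.2 to 0.4), and score atrial (NR2F2, KCNA5) against ventricular (MYL2, IRX4) markers. At day 30, these may form a gradient.

If it is weak, we would revisit mitochondrial filtering, which can discard healthy cardiomyocytes. Should they be missing before filtering too, single-nucleus sequencing would reduce dissociation and capture losses.

Please send your antibody list and dissociation protocol to guide the reanalysis.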